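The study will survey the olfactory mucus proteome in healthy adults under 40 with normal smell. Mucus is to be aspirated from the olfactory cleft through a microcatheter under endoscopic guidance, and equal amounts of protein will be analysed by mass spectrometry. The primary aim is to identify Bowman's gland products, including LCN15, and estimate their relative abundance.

Accurate placement will not be taken as proof of enrichment. Cleft sponges give such adults roughly a tenth of the LCN15 per unit protein that head-down lavage does. Microcatheters and other gland proteins need their own check.

Three or four volunteers will therefore first give a lavage (1 mL of 37 °C saline in one nostril for 1 minute, kneeling with forehead on the floor), followed by an aspirate from the other side. Targets will be compared per unit protein. We will adopt any method that is several-fold richer in most volunteers, and otherwise the more convenient one.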